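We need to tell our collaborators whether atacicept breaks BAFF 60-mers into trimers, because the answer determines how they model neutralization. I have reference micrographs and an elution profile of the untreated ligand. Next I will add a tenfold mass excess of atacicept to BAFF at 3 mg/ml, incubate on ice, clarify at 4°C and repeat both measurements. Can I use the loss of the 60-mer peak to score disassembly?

That score could report complete disassembly when the cages are actually intact at the bottom of your tube. Atacicept-coated 60-mers precipitate almost entirely in the cold, and your spin would remove them. Calling the sediment irreversibly crosslinked would also mislead your collaborators, because it dissolves on warming.

Confirm this by rewarming a chilled aliquot. Then resuspend the pellet in room-temperature buffer and perform gel filtration at room temperature, keeping the fractions off ice. Check the early peak for both proteins and coated cages, and the cold supernatant for BAFF, before drawing conclusions about disassembly.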